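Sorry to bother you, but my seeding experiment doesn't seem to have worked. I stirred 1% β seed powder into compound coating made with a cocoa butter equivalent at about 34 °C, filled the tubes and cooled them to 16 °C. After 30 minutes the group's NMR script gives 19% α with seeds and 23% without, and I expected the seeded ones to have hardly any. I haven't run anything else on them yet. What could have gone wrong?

Your seeding may well have worked, as those numbers alone can't tell you. The script infers α from the shape of the NMR decay and can count other signal as α, so 19% versus 23% may not be a real difference. These are the possibilities, likeliest first.

- The α figure may be a fitting artefact. If the script fits one function per phase, the α term can absorb enough poorly fitted β/β′ signal to explain your whole reading. A fitted α time constant of 8 to 10 µs is a warning sign. Sugar and cocoa solids also give solid signal. Run the script on well-tempered, aged coating at 16 °C, and on fully melted coating. A substantial α reading in either means you need to correct the model before comparing samples. Try a combined FID and CPMG decay fitted with distributions, restricting α to 11 to 13 µs and adding fast β/β′ exponentials and a semisolid class. This is a semi-quantitative cocoa butter method, so check it by X-ray for your fat.
- The seeds may have melted. Cocoa butter seed in form V is largely melted at 34 °C, so a slight overshoot can remove it. Melt the coating at 50 °C, cool to a measured 31 to 32 °C, and then seed. Form VI seed tolerates about 33 to 34 °C, and SOS-rich seed somewhat more.
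- Cooling may have outrun the seeds. A narrow tube reaches 16 °C within minutes, so some unstable crystals can form even with good seed present. Try holding at 26 to 28 °C for 10 minutes, then cooling to 18 to 20 °C.
- The powder may have clumped. Sieve it, mix it into a little coating first, and stir that into the rest for two or three minutes.

I'd do the script check first, then compare fresh seeded and unseeded tubes in triplicate, recording total solids every few minutes at 20 °C. Seeded tubes should set sooner if the seeds survived.

The most useful independent test is DSC straight after your 30 minute hold, heating from 16 °C at 5 °C/min. Successful seeding gives a main peak around 32 to 34 °C, while unstable forms melt mostly below 28 °C. If that is ambiguous, use X-ray on a sugar-free fat blend. Meanwhile, spread a little of each batch on foil, because well-seeded coating sets glossy and snaps cleanly.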